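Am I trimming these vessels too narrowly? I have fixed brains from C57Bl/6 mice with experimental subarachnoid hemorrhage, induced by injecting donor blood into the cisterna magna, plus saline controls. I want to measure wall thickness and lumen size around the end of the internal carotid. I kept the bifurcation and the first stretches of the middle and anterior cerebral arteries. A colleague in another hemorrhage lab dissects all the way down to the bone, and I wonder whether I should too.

Your samples suit your question, so go ahead with them.

Dissecting down to the bone matters when the hemorrhage is made with an endovascular filament and the aim is to capture the tear. In C57Bl/6 mice, that filament usually appears to leave the internal carotid soon after it enters the skull, probably because it cannot follow the bend. Those specimens must begin at the carotid canal, or the lesion may be left behind. That may be what your colleague is doing.

You injected the blood into the cisterna magna. Nothing traveled up the carotid, so there is no filament tear to recover, and you can choose segments according to where you want to measure the response to blood.

Use the same distance from the bifurcation in every animal, and cut perpendicular to each vessel, since oblique sections distort both measurements. Check that perfusion and fixation were consistent between groups, because they affect lumen size. Then have someone who does not know the groups measure the sections, and treat each mouse as one experimental unit.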